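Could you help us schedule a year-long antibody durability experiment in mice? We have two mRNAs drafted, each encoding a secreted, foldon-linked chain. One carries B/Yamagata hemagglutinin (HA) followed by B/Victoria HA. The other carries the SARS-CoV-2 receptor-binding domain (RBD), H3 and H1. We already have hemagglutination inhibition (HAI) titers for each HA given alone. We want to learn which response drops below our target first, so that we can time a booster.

Rearrange the chains before booking the year. Your B/Victoria HA sits behind another antigen, where it may elicit a weak response from the outset. It could then cross your threshold early, and you would be timing a booster around a construct defect. Foldons on both sides and long linkers do not reliably prevent this.

1. Give each B HA its own chain, immediately after the signal peptide, and follow it with an influenza A HA. Victoria–H3 and Yamagata–H1 would be reasonable pairs, since A HAs remain immunogenic downstream.

2. Attach the RBD to the C-terminus of one chain. Placing it ahead of B can cost you titer against both B and the next HA. If you later add an unfamiliar antigen, try both ends where feasible.

3. Use complete ectodomains, connected by foldons with glycine-rich linkers on either side. Default to a long linker after each foldon. There is no need to remove repeated foldons or switch to a membrane anchor.

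4. Verify that cells secrete both chains intact. Then run a short prime-boost pilot beside a group given the separately encoded antigens, reading all four HAI responses and RBD binding. The ordering advice comes from sparse mouse data on a single Victoria strain, so your pairs need this check.

5. Subtract the control's mean log2 titer from the fusion group's to obtain d for each strain. The geometric mean ratio is 2^d, and its confidence limits are found by transforming those of d the same way. If the RBD-bearing chain loses potency, supply the RBD as its own co-formulated mRNA and retest.

6. Start the durability experiment with the accepted design. Bleed two weeks after the second dose, then about every two months. Report each strain's peak and its decline separately, and schedule the booster ahead of the earliest threshold crossing.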